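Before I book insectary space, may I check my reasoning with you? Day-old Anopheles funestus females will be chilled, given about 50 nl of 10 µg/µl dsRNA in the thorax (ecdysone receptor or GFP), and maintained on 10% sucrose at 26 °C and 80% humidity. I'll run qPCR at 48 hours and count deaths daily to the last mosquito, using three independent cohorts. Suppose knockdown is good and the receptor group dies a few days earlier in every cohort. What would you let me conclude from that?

I start with where this method comes from. Thoracic dsRNA injection in mosquitoes was largely worked out in Anopheles gambiae and Aedes aegypti. It relies on an adult that tolerates chilling and puncture, has room for the fluid, and takes up RNA from its haemolymph. Anopheles funestus is somewhat smaller and more delicate in culture, but 50 nl is a modest volume by anopheline standards, and good knockdown would show that uptake and silencing work.

Could the procedure itself shorten life? I expect it will kill some, mostly in the first day or two. However, the GFP group gets the same cold, wound, volume and RNA load. To create your result, injury would have to fall more heavily on the receptor group in all three cohorts, which is unlikely with comparable preparations and handling. It may lower both survival curves, but it doesn't explain the gap.

I also wonder about the dose, since 500 ng is generous for a small mosquito. General RNA burden is again matched by GFP, leaving sequence-specific silencing of another gene. That would require a substantial match to a transcript that itself affects survival, which seems unlikely if your fragment is screened against the genome and avoids the conserved DNA-binding region shared by nuclear receptors. Meanwhile, an on-target effect is plausible, because ecdysone signalling continues in adult insects and has roles beyond egg production.

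I would let you conclude that knocking down the ecdysone receptor in early adulthood shortens the life of sugar-fed An. funestus females by a few days relative to injected controls under these conditions. The 48-hour qPCR needn't show lifelong silencing for that to hold. I would keep the claim to that population, leaving the mechanism and any effect in blood-fed or wild females open, and go ahead and book the space.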